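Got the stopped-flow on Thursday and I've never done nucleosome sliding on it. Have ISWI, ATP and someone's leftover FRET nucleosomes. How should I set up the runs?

Set up single-turnover runs, with ISWI and nucleosomes in one syringe and ATP in the other. Start with 20 nM nucleosomes and 200 to 400 nM ISWI against 2 mM Mg-ATP, all halved on mixing. Use 25 mM HEPES pH 7.5, 50 mM KCl, 2 mM additional magnesium chloride, 1 mM DTT and 0.1 mg/mL BSA at 25 °C, matching glycerol between syringes.

Before Thursday, find out the dye positions and linker length. You want an end-positioned nucleosome with roughly 40 bp or more to slide onto; with the DNA dye at the short end, FRET should fall. An internal dye on the long linker may hinder sliding as it enters the core. This does not always happen, so if that is your construct, compare it with unlabelled nucleosomes in a gel sliding assay. Check the leftovers on a native gel and try one reaction in a fluorimeter, which also gives you the timescale.

For Cy3 and Cy5, excite near 520 nm and collect acceptor emission through a 665 nm long-pass filter, plus donor if possible. Preincubate for five minutes, discard the priming shots, and record one five-minute trace before shortening the window. Collect four or five shots per condition, budgeting about 1 mL per syringe.

Run the no-ATP control first, before ATP contaminates the lines, to measure bleaching and mixing artefacts. Then work upwards from 10 µM to 1 mM final ATP, and double the ISWI once to check saturation. Fit one exponential, adding a second only if the residuals demand it.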